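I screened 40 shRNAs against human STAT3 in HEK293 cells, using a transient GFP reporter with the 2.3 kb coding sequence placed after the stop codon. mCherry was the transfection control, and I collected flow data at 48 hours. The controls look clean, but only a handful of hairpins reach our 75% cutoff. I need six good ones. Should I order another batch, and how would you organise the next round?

Hold the order and retest your existing hairpins on shorter reporters. A 2.3 kb insert can drag good candidates below your cutoff. The penalty tends to grow with distance from GFP, so even their present order is uncertain.

Map the sites and cover them with about five STAT3 fragments of 400–650 bp, omitting stretches that nothing targets. Choose ends that bring sites near GFP while sparing a few dozen flanking bases, and include a shared site in each overlap. Insert the fragments individually, in sense orientation, straight after the stop codon.

Repeat the transfection with each hairpin's corresponding reporter, giving all reporters their own empty-vector and non-targeting samples. Compute green and red indices, G and R, as percent positive times geometric mean intensity. With G₀ and R₀ from the corresponding empty vector, knockdown equals 100 × [1 − (G/G₀)/(R/R₀)]. Apply your cutoff now, favouring unchanged red.

The best fragment length is not established, so plot knockdown against distance and move doubtful distant sites closer for another test. Validate your six on endogenous STAT3.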